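Chemical extraction is meant to reveal how much new material forms as crushed rock weathers, once the yield of fresh rock is subtracted. But fresh rock can yield more, probably because crushing exposes reactive surfaces that leaching later removes. The estimate then comes out too small, or negative.

Psychologists inducing detachment often show their comparison group a nature film. Solitary viewing in a dim room also increases detachment, narrowing the gap between groups. In each case, preparing the baseline appears to produce some of the very thing being measured.

**Exercise**

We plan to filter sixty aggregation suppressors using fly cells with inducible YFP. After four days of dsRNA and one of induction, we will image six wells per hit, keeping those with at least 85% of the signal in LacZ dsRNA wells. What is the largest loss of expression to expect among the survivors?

**Solution**

The LacZ wells, like the crushed rock and the film audience, have undergone something that could shift the outcome. If they give a fraction c of neutral signal, survivors can have lost up to 1 − 0.85c. That is 15% when c is 1, but 32% for an illustrative c of 0.8. Hits that simply make less protein could thus pass.

Neither analogy supplies c. A non-targeting dsRNA can lower expression, possibly through one off-target match, so matching it establishes no absence of effect until it is validated. Run untreated cells and a second, unrelated dsRNA alongside it, identically induced, in independent experiments. If only LacZ is low, provisionally multiply each hit-to-control ratio by c. Then retest the survivors against a validated control in both the reporter and aggregation lines.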